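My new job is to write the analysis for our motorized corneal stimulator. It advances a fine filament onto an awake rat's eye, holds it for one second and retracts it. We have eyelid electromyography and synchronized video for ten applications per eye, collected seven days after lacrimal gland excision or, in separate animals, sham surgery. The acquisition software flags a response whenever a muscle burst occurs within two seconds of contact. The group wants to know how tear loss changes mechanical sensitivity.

I should score blinks that start under the filament separately from those that start just after it retracts. A week after excision, eyes can respond less to pressure yet blink often on release. Our two-second window takes in both, so it could make a weakened response look like hypersensitivity.

First, with group labels hidden, I will mark contact and tip departure on each video, since motor commands may not match actual contact. I will match each muscle burst to a visible lid closure.

Second, I will call a closure beginning between those marks a pressure blink, even if it knocks the filament off. A new closure just after departure is a release blink. Half a second is an untested starting window, which I will settle on blinded pilot clips so that spontaneous blinks seldom land in it.

Third, I will label every application as pressure only, release only, both or neither. With N valid applications per eye, sensitivity is 100 × (pressure only + both) / N. The release-only score is 100 × release only / N, and their sum is the combined score. I will report all three, with sensitivity as the primary outcome.

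Fourth, I will check that shams respond to about half the presses, leaving room for change either way. Dry eyes blink more unprompted, so I also need counts from unstimulated windows of equal length.

Finally, if sensitivity falls while the combined score rises, I will write that pressure responses decreased and release blinking increased. Epithelial nerve density would be a useful comparison, though only a correlation. Spontaneous blinking and capsaicin responses cannot confirm the score, because both can rise as it falls.

Evidence for this reversal is narrow, so our own clips must show whether release blinks are common on this rig. Their cause is unknown, and I will call them neither pain nor artifact.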